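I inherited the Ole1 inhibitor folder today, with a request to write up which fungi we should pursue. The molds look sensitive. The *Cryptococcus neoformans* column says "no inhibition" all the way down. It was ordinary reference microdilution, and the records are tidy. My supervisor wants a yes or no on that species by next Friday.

Reference conditions mean room air, though. Ole1 makes unsaturated fatty acids, and *Cryptococcus* reworks its membranes at the body's CO2 level, so these negatives might hide useful activity. Precedent is slim, so I need to look directly.

I'll split one inoculum between matching buffered plates, one in air and one in 5% CO2, both at 35°C for 72 hours, checking pH and control growth. A repeatable fourfold fall in inhibitory concentration counts. Potency near the molds' means yes, and failure in both means no. Until then, I'm writing "undetermined."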